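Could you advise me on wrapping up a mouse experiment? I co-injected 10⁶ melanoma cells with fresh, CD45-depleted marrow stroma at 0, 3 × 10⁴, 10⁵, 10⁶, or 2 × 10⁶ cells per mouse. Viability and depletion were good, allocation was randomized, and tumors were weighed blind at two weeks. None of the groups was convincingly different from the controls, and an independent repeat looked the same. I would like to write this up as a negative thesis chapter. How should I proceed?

Most people would estimate each group's difference from control and report that no suppression was detected. That is the right course here.

Such a reading can mislead when every treated mouse received at least as many stromal cells as tumor cells. An effect evident at a ratio of 0.1 can dwindle at 1 and vanish at 2, so a null result confined to high ratios calls for less stroma. Your series already includes 0.1 and 0.03, so that concern does not apply.

Go ahead with the chapter. Plot every tumor weight by dose and experiment. Compare each dose with the tumor-only group, including experiment as a blocking factor and adjusting for multiple comparisons. Give confidence intervals, and check how large a reduction they still allow, particularly at 10⁵ cells.

State the tumor line, mouse strain, cell preparation, and endpoint, and limit your conclusion to the doses tested. Results in this field vary from lab to lab, so your own replicated titration is the best guide to your system.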